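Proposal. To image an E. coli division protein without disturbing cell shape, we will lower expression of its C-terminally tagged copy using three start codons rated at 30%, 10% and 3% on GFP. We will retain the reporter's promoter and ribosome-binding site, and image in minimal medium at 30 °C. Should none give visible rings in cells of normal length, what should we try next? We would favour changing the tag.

Review. The fallback assumes that the range will have been covered, but the scale was marked out on another molecule. Settings tuned on one subject carry its quirks into every prediction. Simulators find this with a charge adjustment devised for small alcohols, which appears to make glucose bind water too weakly.

Your ratings belong to GFP as that adjustment belongs to the alcohols. On the division gene, the three codons could all be too strong, or jump from excessive to invisible. You would then blame a perfectly good tag.

Start-codon strengths can move severalfold and reorder between genes despite identical upstream DNA, probably owing to mRNA folding and nearby starts. Your next step, or better your first, should be to randomize the fusion's own start. Look for early in-frame starts that might sustain expression, introduce NNN, and screen about 100 clones for rings and normal length. Rebuild the best, and measure their protein before describing them as low expressers.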